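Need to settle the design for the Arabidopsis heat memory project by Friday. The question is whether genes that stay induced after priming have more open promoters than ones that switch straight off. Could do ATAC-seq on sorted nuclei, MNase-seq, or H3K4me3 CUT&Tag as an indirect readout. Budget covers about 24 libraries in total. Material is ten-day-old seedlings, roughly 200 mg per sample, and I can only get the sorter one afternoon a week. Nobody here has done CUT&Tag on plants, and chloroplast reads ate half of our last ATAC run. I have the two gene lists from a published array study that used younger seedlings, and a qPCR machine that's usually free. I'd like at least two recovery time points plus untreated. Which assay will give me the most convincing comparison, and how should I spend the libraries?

Use ATAC-seq on sorted nuclei. It measures openness directly, and sorting removes most chloroplast DNA. MNase-seq is better for nucleosome positions but needs more depth and titration, while H3K4me3 CUT&Tag answers a different question with an unfamiliar method.

I would make 12 ATAC libraries, covering untreated, end of priming, and about 24 and 48 hours of recovery in triplicate, plus 12 RNA-seq libraries from the same harvests. Your lists come from younger seedlings, and genes that behave differently in yours would blur the comparison, so define sustained and transient classes from your own RNA.

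Before Friday, if you have seedlings, run qPCR on about ten genes per list, including APX2 and HSA32 for memory and HSP70 and HSP101 as transient controls. Otherwise, do it before the main harvest. If the lists hold convincingly, you could trade some RNA-seq for a fourth ATAC replicate.

Stagger the heat treatments so that harvests share a time of day, flash-freeze, and sort one complete replicate per afternoon. Collect about 50,000 DAPI-stained nuclei, tagment for 30 minutes at 37 °C, and aim for 30 million pairs. Test frozen material once first, checking chloroplast content by qPCR. If sorting fails, use Triton washes and a sucrose cushion.

Compare each promoter's change from untreated, matching the classes for initial induction, since continuing transcription can itself keep promoters open.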